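A low count of subset I Thetis cells in a young mouse's lymph nodes looks like scarcity. Yet these immune cells are usually counted only if they show a marker, RORγt, and many real members make too little to register.

Similarly, a short library of sugar-bearing peptides looks like a simple sample. But FragPipe 22.0's default workflow exports only sugars listed in one database, dropping others it has already identified. In both cases, an entry requirement suited to familiar examples silently excludes real ones.

**Exercise**

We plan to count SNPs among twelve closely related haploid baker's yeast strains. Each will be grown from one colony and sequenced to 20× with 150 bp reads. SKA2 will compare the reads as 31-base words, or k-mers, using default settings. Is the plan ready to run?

**Solution**

The software has an entry requirement too: to exclude errors, it demands five sightings of each k-mer. Any such minimum also removes real things that are weakly represented. Thinly sampled k-mers correspond to the dim cells and unlisted sugars, so the strains may look too alike. Unlike the sugars, these k-mers could be rescued by more data.

In bacteria at 20×, the default can discard most true SNPs, whereas a minimum of 3 recovers about 90%. Those estimates rest on simulation, and for yeast the loss is a suspicion to check first.

Run `ska cov` on the reads at k=31, including the shallowest strains. Inspect the fit and the trough between erroneous and true k-mers, then pass the chosen cutoff, probably near 3, to `ska build` as `--min-count`. Compare with the default. If real sites were being lost, distances should rise and the `ska nk` totals should move up towards genome size.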